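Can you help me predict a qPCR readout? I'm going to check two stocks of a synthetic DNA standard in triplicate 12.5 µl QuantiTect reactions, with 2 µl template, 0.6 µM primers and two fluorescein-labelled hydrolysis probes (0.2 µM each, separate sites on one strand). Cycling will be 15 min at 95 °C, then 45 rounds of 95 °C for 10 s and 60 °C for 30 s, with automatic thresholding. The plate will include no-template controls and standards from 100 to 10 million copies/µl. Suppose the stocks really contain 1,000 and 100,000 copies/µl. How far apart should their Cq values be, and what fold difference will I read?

With 2 µl of template, your reactions will start with 2,000 and 200,000 copies. Both sit well inside your standards, which span 200 to 20 million copies per reaction. Sampling noise at 2,000 copies is roughly 2%, or about 0.03 cycles, so it is negligible.

I checked whether anything runs out before the threshold. Each reaction contains 7.5 pmol of each primer, about 4.5 trillion molecules, and 2.5 pmol of each probe, about 1.5 trillion. Fluorescence usually crosses threshold at roughly ten to a hundred billion amplicons, so both reagents are still in ample excess. The 15 minute activation suits the QuantiTect enzyme, and 30 seconds at 60 °C should be enough for a typical short amplicon.

The two fluorescein probes could raise both the background and the signal per copy, but they occupy separate sites and do not compete for binding. Even a full doubling of signal would bring Cq forward by only about one cycle at a given threshold, equally for stocks and standards. It therefore cancels from the comparison, with one automatic threshold applied across the assay.

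Expect the Cq values to be about 6.6 cycles apart, with the concentrated stock coming up first. At 90% efficiency the gap would be about 7.2 cycles, which your standard curve will account for. You should read about a 100-fold difference, with values near 1,000 and 100,000 copies/µl.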